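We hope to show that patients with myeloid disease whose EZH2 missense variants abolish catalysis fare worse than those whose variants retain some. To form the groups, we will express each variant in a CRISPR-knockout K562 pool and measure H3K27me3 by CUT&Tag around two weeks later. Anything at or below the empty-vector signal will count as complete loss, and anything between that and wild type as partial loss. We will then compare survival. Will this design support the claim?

Add a catalytically dead EZH2 Y731F rescue, and compare it with empty vector before assigning any patient to a group. As written, your design cannot establish complete loss. In bulk K562 knockouts at day 14, empty vector keeps more H3K27me3 CUT&Tag signal than Y731F does. A variant with real residual activity can therefore fall at or below your cutoff, mixing the very groups you want to compare.

The extra signal might come from EZH1 compensation or from remaining EZH2 that the dead protein suppresses. You can use the dead rescue as a matched control without settling which.

1. Run Y731F, empty vector, wild type and the patient variants together in independent replicates. Change only the insert, sort for comparable expression and harvest on the same day.
2. Check each variant's abundance and incorporation into PRC2. Put unstable or poorly assembling proteins in their own category, because their signal cannot be read as catalysis alone.
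3. For the rest, convert normalized signal to percent activity with 100 × (S_variant − S_Y731F)/(S_WT − S_Y731F).
4. Place empty vector on this scale. If it is above zero, variants lying between it and Y731F are the ones your original rule could wrongly call complete losses.
5. Define the groups while blind to outcome. Use replicate variation to set a margin around the baseline for no detectable activity. Call variants partial when they are clearly above that margin and below wild type, and repeat those too noisy to place.
6. Freeze the assignments before opening the survival data.

If your two baselines match, your original cutoff can stand, with that margin for noise. If empty vector is higher, group the patients using Y731F as zero, report empty vector alongside, and run the survival comparison on those groups.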